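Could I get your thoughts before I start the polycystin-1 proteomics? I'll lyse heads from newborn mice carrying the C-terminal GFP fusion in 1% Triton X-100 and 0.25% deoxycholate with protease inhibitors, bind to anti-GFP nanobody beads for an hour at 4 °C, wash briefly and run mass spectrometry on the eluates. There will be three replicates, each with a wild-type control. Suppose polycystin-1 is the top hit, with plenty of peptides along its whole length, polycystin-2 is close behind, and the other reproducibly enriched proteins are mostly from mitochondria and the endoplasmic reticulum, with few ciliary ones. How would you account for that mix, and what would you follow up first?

I would start with what worked. Polycystin-1 at the top and polycystin-2 close behind suggest that the extraction preserves the native complex. Peptides along the whole length make sense too, because the N-terminal fragment stays associated after cleavage at the GPS site, and some protein remains uncleaved.

Does the scarcity of ciliary proteins mean something was lost? A primary cilium holds well under a thousandth of a typical cell's volume, while much of the polycystin-1 and most polycystin-2 sit in the ER. Triton and deoxycholate should dissolve the ciliary membrane reasonably well, so I would expect even good ciliary recovery to be swamped by the intracellular pool. Their scarcity says little about ciliary function.

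The mitochondrial proteins need more thought. They could reflect ER–mitochondria contacts, or the C-terminal fragment of polycystin-1 that can enter mitochondria and would carry the GFP. But lysis also lets a large, eleven-pass membrane protein meet abundant hydrophobic proteins that it never encounters in the cell, and a brief wash may retain these or small membrane remnants. Wild-type tissue controls for binding to the beads, but not for binding to the bait after lysis. That could plausibly explain a good share of the mitochondrial list, particularly respiratory-chain subunits and carriers, although it would not undermine the polycystin-2 result.

I would read the mix as a successful pull-down of mainly intracellular polycystin-1, with its ER folding and trafficking partners and a set of mitochondrial candidates that still need validation. I would follow up first by testing whether those associations exist before lysis. Mix tagged tissue with distinguishable untagged tissue, such as isotope-labelled mouse heads, before extraction. Stable pre-existing partners should come mainly from the tagged tissue, whereas proteins acquired or rapidly exchanged in the lysate will come from both. Then I would test the best few by proximity ligation and reciprocal pull-down, including in kidney if cystic disease is the interest.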